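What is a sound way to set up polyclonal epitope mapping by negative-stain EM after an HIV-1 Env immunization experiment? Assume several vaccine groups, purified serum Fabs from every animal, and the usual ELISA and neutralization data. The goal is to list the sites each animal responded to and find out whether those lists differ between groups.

Most people start by complexing the Fabs with the trimer used for immunization, reasoning that every elicited Env antibody should bind it. That may suffice for dominant responses. For a fuller inventory it can fall short, because antibodies that can bind don't always appear in the reconstructions. Conserved gp41 sites can look untargeted throughout a group and then show up on a related trimer. Loss of strain-specific binders and reduced trimer disassembly are both possible, untested reasons.

What matters most is to read every animal on both trimers and merge the findings.

First, obtain a stable, native-like heterologous trimer that no group received. Favor one that preserves the sites you care about and reacts with the sera in ELISA, as it adds little without cross-reactivity. Something near 85% amino acid similarity is reasonable, but the best distance is unknown.

Second, divide each Fab sample between the two probes in separate reactions. Use 0.5–1 mg Fab per 15 µg trimer, incubate overnight and purify by size exclusion. Give all groups the same probes and conditions, with similar particle numbers.

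Third, tabulate epitopes and disassembly by animal and probe. The union of epitopes is the animal's minimum repertoire. You need the matched trimer because the heterologous one can miss the apex and other gp120 sites.

Fourth, compare groups on each probe and on the union. A difference erased by the second probe may be one of dominance or detection.

Fifth, where a serum neutralizes another strain, add that strain's trimer and test any assignment with mutant pseudoviruses. You may still see only base antibodies.

This practice rests on little data, so there is no established miss rate. Rerun matched complexes to judge sampling noise, follow up important negatives with competition or epitope-mutant binding, and consider another trimer if the last one added sites. Report blanks as "not detected with these probes."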